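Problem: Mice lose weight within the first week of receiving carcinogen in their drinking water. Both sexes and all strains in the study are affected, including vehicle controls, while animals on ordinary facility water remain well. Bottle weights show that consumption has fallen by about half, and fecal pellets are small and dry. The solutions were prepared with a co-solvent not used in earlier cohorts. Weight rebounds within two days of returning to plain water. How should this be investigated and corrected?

The co-solvent is most likely making the water unpalatable, causing dehydration and reduced feeding. Affected vehicle controls, halved intake and rapid recovery all fit. Less likely causes are poorly flowing study bottles and direct solvent toxicity.

Return affected mice to plain water, provide gel or moist chow, and weigh them daily. Involve veterinary staff, particularly for lethargy or losses approaching protocol limits. Check the solvent grade, dilution calculation, pH and sipper flow.

To confirm, offer recovered mice plain water and vehicle in identical bottles for two to four days, swapping positions daily and using an empty cage to measure drips. Avoidance of vehicle supports aversion, while normal drinking from the plain bottle clears the hardware. Weight loss despite normal intake would suggest toxicity and warrants kidney and liver chemistry.

The best correction is to return to the earlier formulation. If the carcinogen is BBN, the usual 0.05% dissolves in water with stirring and needs no co-solvent. If a solvent is essential, pilot the lowest workable concentration or an alternative for a week, aiming for stable weight and near-baseline intake, typically 3 to 5 mL per mouse daily. Failing that, try gradual introduction or 0.1% saccharin in all groups, with protocol approval.

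Record the affected days as reduced carcinogen exposure, and consider restarting the dosing clock once intake is normal.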